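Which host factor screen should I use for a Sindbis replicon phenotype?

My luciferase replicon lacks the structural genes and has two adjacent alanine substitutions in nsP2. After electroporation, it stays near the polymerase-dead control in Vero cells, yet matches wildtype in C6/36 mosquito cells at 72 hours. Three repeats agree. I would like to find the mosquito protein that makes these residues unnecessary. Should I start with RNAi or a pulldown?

Your only evidence of tolerance is a 72-hour reading, which leaves time for rare revertants to overtake the mutant, even without spread between cells. Repeats can agree because the same selection recurs, and the dead control cannot tell you which genome made the luciferase. Identify that genome before screening.

Harvest C6/36 RNA alongside luciferase at 4, 12, 24, 48 and 72 hours. Treat these samples and your input transcript with DNase, amplify the nsP2 site by RT-PCR with a no-RT control, and Sanger sequence. At each changed base, divide the wildtype peak height by the summed heights. Automatic base calls hide mixtures, and even traces can miss variants below 10 to 20 percent. If replicon RNA barely exceeds the dead control, leftover input may dominate, so sequence the negative strand.

A climbing wildtype fraction means mosquito cells need these residues too. Confirm it from a newly isolated, verified clone, because plasmid contamination mimics reversion. A screen becomes worth considering only if the alanines persist, the rest of the replicon is unchanged, and early kinetics match wildtype.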